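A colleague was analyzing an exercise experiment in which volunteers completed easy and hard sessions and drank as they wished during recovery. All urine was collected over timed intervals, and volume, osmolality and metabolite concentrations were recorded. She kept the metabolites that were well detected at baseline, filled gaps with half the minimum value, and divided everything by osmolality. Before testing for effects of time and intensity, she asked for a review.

Run as it stands, this analysis could report drinking as metabolism. Any value that does not dilute gains a false fold change equal to baseline osmolality divided by later osmolality. Urine that becomes four times more dilute makes her filled gaps, and any fitted noise, rise fourfold. If the hard session prompts more drinking, an intensity effect appears too. She should return to the raw table, where the first and third steps below matter most.

1. Check peak assignments and fits in the most dilute samples, and count values below the quantification limit at every time in both sessions. Her baseline filter cannot show that a peak survives dilution. Exclude metabolites that become broadly unreliable, or limit them to comparisons where they can be measured. The loss may be substantial.

2. Where only a few values are low, retain and flag them. Remove the half-minimum entries and model true nondetects as censored, meaning known only to lie below a limit.

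3. Plot each raw concentration against osmolality on logarithmic axes. Division is supported by a slope near one, but not by a narrow range with a slope near zero. Repeat within time and session, since a true increase during dilution can flatten the overall line. This screen follows from arithmetic and has no validated cutoff, so she should allow for slope uncertainty and assay precision.

4. Take dilution-independent metabolites out of the normalized table, record why, and examine any important ones without division.

5. Divide the remaining concentrations in µmol/L by osmolality in mOsm/kg, giving approximately µmol/mOsm, and take logarithms for modeling.

Afterward, she should revisit any time course that mirrors the reciprocal of osmolality. Her complete collections also let her multiply concentration by volume and compare excretion over matching intervals. A significant normalized difference may not hold for the amount excreted.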